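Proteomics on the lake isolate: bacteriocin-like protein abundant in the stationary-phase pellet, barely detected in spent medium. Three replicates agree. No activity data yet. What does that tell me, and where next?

The protein is being made and seems to stay with the cells. My best bet, if the isolate is Gram-negative, is that it awaits release by lysis, as many colicin-like proteins and tailocins do. It could also be surface bound, or released but degraded or lost during preparation. You don't yet know that it's antibacterial, so I'd test activity next.

- Spot filtered cell lysate and spent medium, matched for original culture volume, onto lawns of 10 to 20 close relatives, ideally from the same lake. Include tenfold concentrated medium, buffer and protease-treated controls, remembering that tailocins can resist proteases.
- Inspect the gene neighbourhood. Immunity and lysis genes suggest release by lysis, a dedicated transporter suggests export, and type VI secretion genes point towards contact-dependent delivery.
- If lysis looks likely, induce an exponential culture with about 0.5 µg/ml mitomycin C and compare fractions after four to six hours, including a drug-only spot. Without lysis genes, induction may leave the protein inside. If it resembles Pseudomonas syringacin M, drying might free it, so compare cell-free washes of dried and undried filter cultures. For surface binding, test a desalted 1 M salt wash.
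- Check your existing data for known secreted proteins. If those are scarce too, suspect poor recovery and try TCA precipitation for proteomics.

If you find killing, use a knockout to tie it to this protein. If you don't, try low-iron agar, more indicators and direct mixed-colony competitions before giving up, since target ranges can be very narrow.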